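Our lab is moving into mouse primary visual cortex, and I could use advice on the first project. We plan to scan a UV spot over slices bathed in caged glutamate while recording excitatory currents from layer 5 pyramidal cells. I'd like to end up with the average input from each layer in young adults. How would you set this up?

Build in a test of parvalbumin (PV) interneuron silencing. In mouse somatosensory slices, uncaging recruits PV inhibition, and ordinary maps omit about a third of the upper-layer input found with silencing. That isn't established for visual cortex, so check for it.

1. Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks ahead, covering the grid.
2. Apply full-field 593 nm light from 7 ms before to 60 ms after each flash, strong enough to block spikes in labeled cells.
3. Confirm that it cuts fast inhibitory currents by at least half and does nothing in opsin-negative slices.
4. Interleave light and dark trials. Compare input maps, and cell-attached spike counts from several excitatory cells flashed on and around their somata at mapping power.

If spikes increase, inhibition is suppressing presynaptic firing, though clamp error may coexist. If only excitatory currents increase, suspect the clamp and improve it. In either case, keep silencing and report both maps by layer, as neither is proven truer. If neither measure rises beyond repeat-trial scatter, use standard maps.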